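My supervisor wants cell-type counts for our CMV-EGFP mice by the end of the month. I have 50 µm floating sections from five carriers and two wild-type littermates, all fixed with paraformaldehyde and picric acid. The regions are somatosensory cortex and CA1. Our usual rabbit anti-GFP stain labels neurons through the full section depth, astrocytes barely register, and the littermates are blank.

Those checks establish penetration and specificity, but neither reveals expressing cells that I fail to detect. This fixation can leave astrocytes faint beside strong neurons, probably through epitope masking. I could easily mistake that for transgene silencing.

The essential addition is heat before blocking. Half the sections from every mouse, littermates included, will go into 0.1 M Tris at pH 8.0 with 50 mM glycine for 15 minutes at 80°C. Their neighbors stay unheated. I cannot assume extra Triton or a cold glycine quench would substitute.

After cooling and rinsing, I will run everything through our usual stain together, pairing anti-GFP with NeuN or GFAP. Cortex also needs S100β, since GFAP misses many astrocytes there. Using one confocal setup sensitive enough for faint processes, I will threshold against matching littermate sections and calculate the GFP-positive share of each marker population by region.

The backing is qualitative, so I cannot predict the gain. If that share climbs, littermates remain blank, and structure and markers survive, I will report the heated counts. Without a gain, our routine stain stands.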